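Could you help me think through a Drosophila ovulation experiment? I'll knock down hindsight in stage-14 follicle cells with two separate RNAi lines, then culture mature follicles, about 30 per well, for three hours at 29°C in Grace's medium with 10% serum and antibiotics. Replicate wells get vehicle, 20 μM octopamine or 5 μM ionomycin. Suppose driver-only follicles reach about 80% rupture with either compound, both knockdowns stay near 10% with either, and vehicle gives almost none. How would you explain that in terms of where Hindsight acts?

Octopamine acts through its receptor, Oamb, to raise follicle-cell calcium, which leads to Mmp2 activation and rupture. Ionomycin bypasses the receptor, so if the knockdowns lacked only receptor signalling, it should bring them back towards 80%.

That reasoning depends on ionomycin actually raising calcium in the knockdowns. Grace's medium contains several millimolar calcium, against roughly 100 nM in resting cytoplasm, giving a gradient of over ten thousandfold. Thirty follicles occupy roughly 0.3 µL in a well presumably holding hundreds of microlitres, so they will exhaust neither calcium nor drug. Serum albumin, at a few tens of micromolar, will bind some ionomycin, but it does so equally across genotypes, and 80% control rupture shows that enough remains free. The ionophore needs no receptor or channel and acts within minutes, against your 180-minute incubation. Extra buffering would eventually fill, so the knockdowns would need a large, sustained increase in calcium extrusion to resist it. That is unlikely, though calcium imaging could confirm the rise directly.

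The other possibility is that the follicles are simply too immature to respond, because Hindsight helps complete stage-14 differentiation. Accidentally picking younger follicles would require most of each knockdown sample to be misstaged, which is unlikely if you select for fully formed dorsal appendages and cleared nurse cells. A failure to acquire rupture competence in correctly staged follicles would itself be the phenotype.

I would conclude that Hindsight is required for something downstream of the calcium rise, or for a parallel function that rupture also needs. As a transcription factor, it most likely equips the cells beforehand, with posterior Mmp2 expression the leading candidate. Mmp2 expression and gelatinase activity are the natural next measurements. Hindsight could also regulate Oamb, since a downstream block would conceal any additional upstream defect.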